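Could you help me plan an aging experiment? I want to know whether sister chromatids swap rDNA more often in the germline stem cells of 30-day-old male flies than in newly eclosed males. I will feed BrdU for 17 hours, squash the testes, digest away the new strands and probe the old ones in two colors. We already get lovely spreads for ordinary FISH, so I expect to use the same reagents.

Change one reagent before you start: the fixative. Ordinary FISH squashes typically use 45% acetic acid/2.2% formaldehyde, which can allow probes to bind independently of BrdU after only 4–5 minutes. The acid probably creates breaks from which exonuclease III digests either strand. A color can then appear on the wrong sister, imitating an exchange or obscuring a real one.

1. Swell the testes in 0.5% sodium citrate for 5–10 minutes.
2. **Fix for 4–5 minutes in 13% acetic acid/4% formaldehyde.** Each milliliter takes 130 µL glacial acetic acid, 250 µL 16% formaldehyde and 620 µL water.
3. Squash and continue through your Hoechst, UV and exonuclease treatments. Denature the probes only.
4. Take males of both ages that never ate BrdU through everything alongside the others.

Compare ages only once those controls are essentially dark and labeled chromosomes without exchange show one color per sister. The recipe comes from bench experience, and the artifact's size has not been measured. If your controls light up, try still less acid while checking that the chromosomes spread adequately.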